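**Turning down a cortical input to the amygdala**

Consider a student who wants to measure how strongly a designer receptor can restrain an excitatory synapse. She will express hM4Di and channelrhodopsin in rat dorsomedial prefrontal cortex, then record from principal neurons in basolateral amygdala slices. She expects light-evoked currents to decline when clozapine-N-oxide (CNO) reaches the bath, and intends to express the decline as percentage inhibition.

The conventional before-and-after measurement suits this experiment. A receptor's reputation can mislead when the excitatory receptor hM3Dq is used on terminals: at rat ventromedial prefrontal inputs to the basolateral amygdala in slices, CNO can reduce currents by around a third. Laboratories do not all obtain that result, which is why users of terminal hM3Dq must check the direction at their own synapse. Here, however, the receptor is hM4Di and the input is dorsomedial, a combination that inhibits in the expected way.

The procedure is as follows.

1. Allow about six weeks for expression. Prepare the customary controls, with channelrhodopsin alone in the same projection.
2. Cut amygdala slices that exclude the prefrontal cell bodies, so that the drug reaches only the axons of those neurons.
3. Hold a principal neuron at −70 mV in picrotoxin, and adjust the light to give a submaximal current of about 100 pA.
4. Deliver a pair of pulses, separated by 50 ms, every 30 seconds. Collect five minutes of stable baseline.
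5. Apply 10 μM CNO and average the first response of each pair over the closing five minutes. Intersperse control slices, using the same exposure time.
6. Calculate 100 × (CNO − baseline)/baseline. A negative value indicates a reduction, and its magnitude is the percentage inhibition.
7. Divide the second response by the first in each period. An increase in this paired-pulse ratio, together with a smaller first response, suggests reduced release.

As in any drug application, a shift in the controls calls for a vehicle run to distinguish rundown from off-target effects.

The student has no reason to change tools. She should carry out her plan and report the receptor-dependent decline as inhibition of the dorsomedial input.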